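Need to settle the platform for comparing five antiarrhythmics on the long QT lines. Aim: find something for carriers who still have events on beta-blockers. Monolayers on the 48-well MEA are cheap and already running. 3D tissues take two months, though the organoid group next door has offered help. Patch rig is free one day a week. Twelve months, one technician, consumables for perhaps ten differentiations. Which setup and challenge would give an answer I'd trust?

If your lines are LQT2, I'd screen on the MEA but decide in innervated 3D tissues, with your neighbours' help. KCNH2 variants can make sympathetic neurons hyperactive, and activating them can provoke beta-blocker-resistant irregularity that bath isoprenaline misses. This may not hold for your variants, so pilot it now, allowing three months. For other genotypes, keep monolayers as the main platform. Test each drug on top of a beta-blocker, as carriers would take it.

- Spend four differentiations on cardiomyocytes and sympathetic organoids from your priority line and its isogenic control. Fuse for six weeks, making all-mutant, all-control and mutant-neuron/control-muscle tissues. Cast extras, as some won't respond.
- With about 1 µM nadolol and 100 nM atropine to block cholinergic input, add 30 µM nicotine and score extra beats and interval variability over the first 30 seconds. Corrected and neuron-free tissues should stay stable.
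- Meanwhile, challenge monolayers under nadolol with abrupt adrenaline (0.1 to 1 µM), pacing with pauses, and potassium near 3 mM. Emphasise the surge for LQT1, surge plus pauses for LQT2, and slow rates for LQT3. Run four drug concentrations around free clinical levels, about six wells each, blinded, against nadolol plus vehicle. Score the proportion of arrhythmic wells first and paced field potential duration second.
- Use four more differentiations for two mutant tissue batches. Test all five drugs at free clinical levels, since monolayers could discard one that acts through neurons.
- Keep two in reserve, freeze spare cells, and use the patch day to confirm the best two drugs.

That budget supports a shortlist rather than a fine ranking. If the innervated pilot shows no breakthrough events, spend the rest on monolayers.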